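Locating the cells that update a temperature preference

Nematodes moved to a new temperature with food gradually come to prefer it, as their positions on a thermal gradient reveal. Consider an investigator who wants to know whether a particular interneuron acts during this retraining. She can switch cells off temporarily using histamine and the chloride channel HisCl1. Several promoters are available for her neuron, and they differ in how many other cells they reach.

The natural first choice is the promoter that reaches the fewest cells. A defect obtained this way is easy to interpret, but normal behavior is ambiguous, because the remaining circuit may compensate. A more revealing design disables a group of neurons and then returns one to service.

Begin by making HisCl1::SL2::GFP lines and tabulating expression frequency for every labeled neuron. Retain lines that consistently include the candidate among other cells, along with restricted lines for comparison.

Next, compare shifted and unshifted animals, each with and without 10 mM histamine during retraining. Wash them three times and test on drug-free gradients. Use two-way ANOVA to assess the shift-by-histamine interaction. A usable line learns without histamine and navigates normally after histamine alone.

The central step follows once a broad line shows a defect. Select a second promoter whose pattern overlaps the first in the candidate, and use it to express sense and antisense HisCl1 RNA from plasmids injected at equal concentrations. The candidate now escapes silencing while the rest of the group stays inhibited. Recovery of learning implicates it.

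This inference depends on the knockdown staying local, and double-stranded RNA can move between cells. Repeat the construction against GFP and verify that fluorescence vanishes only where intended, treating dim cells with caution.

Then examine restricted drivers individually and in combination, excluding strains impaired without histamine. Rescue in the broad line with no defect in restricted lines suggests redundancy, though weaker inhibition could produce the same pattern. Chronic silencing with unc-103(gf) offers a last check, but it cannot establish timing and may act in undetected cells.

The resulting claim concerns a circuit containing the candidate, and it does not identify the other members. Experience with this design comes from aversive odor learning, so its value for temperature memory must be established with the controls above. It is less necessary when independent restricted drivers already disrupt learning.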